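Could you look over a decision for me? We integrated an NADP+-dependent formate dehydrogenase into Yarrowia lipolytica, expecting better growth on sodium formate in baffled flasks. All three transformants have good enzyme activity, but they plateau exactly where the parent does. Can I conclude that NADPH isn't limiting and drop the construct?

Keep it for now. On formate, extra NADPH can generate enough oxidative damage to hide its own benefit. Grow three clones of each strain with 10 mg/L butylated hydroxytoluene or matched solvent alone. Divide the engineered-to-parent biomass ratio with antioxidant by that ratio without it. A hidden benefit requires a value convincingly above one, with the protected transformants also outgrowing the protected parent. Results differ across labs, so measure reactive oxygen species in your own cultures. If they remain high despite treatment, a negative result is inconclusive.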